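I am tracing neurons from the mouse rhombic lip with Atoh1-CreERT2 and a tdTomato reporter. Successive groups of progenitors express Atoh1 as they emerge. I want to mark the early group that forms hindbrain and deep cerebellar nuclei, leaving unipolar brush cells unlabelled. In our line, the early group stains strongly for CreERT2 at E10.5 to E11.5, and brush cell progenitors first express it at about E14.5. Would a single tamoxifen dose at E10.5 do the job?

Yes, a single dose should work. Early dosing misleads when a later cohort expresses the driver more strongly while drug is still present, because those cells can then recombine better than the intended ones. That is a concern for cohorts separated by hours. Your brush cell progenitors switch on four days after dosing, well beyond the usual day or two of activity, and your target cells already have plenty of Cre. Dose at E10.5, include vehicle controls, and score the labelled neurons once both populations have formed.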